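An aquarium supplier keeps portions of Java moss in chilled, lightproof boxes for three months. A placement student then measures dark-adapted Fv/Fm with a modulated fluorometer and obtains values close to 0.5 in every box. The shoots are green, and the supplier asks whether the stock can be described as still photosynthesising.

**Do these readings justify that description?**

No. Residual photosystem II can appear efficient without sustaining electron transport. How often this happens in moss is uncertain, so test it.

**What should the student measure?**

She should run a rapid light curve, using 20-second steps up to light that saturates fresh moss. At each irradiance E, relative transport is 0.5 × E × (Fm′ − F)/Fm′. Only measurable transport justifies "photosynthesising".

**What can she report without it?**

She can say that variable fluorescence persists, leaving activity unproven.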